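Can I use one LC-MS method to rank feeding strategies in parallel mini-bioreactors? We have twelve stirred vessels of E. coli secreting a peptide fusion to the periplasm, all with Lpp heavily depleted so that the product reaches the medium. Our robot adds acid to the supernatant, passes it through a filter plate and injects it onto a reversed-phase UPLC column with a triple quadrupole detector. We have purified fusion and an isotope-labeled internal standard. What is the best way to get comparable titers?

**Best answer:** The natural first move is to add the labeled standard, run the robot's routine and rank the peak ratios. Those ratios could reflect only a sliver of your product. Heavy Lpp depletion in stirred vessels causes shedding of outer membrane vesicles, which probably keep peptide enclosed through acid treatment. Your standard stays free in solution and cannot correct for that loss, and no detector can measure material removed before injection. Success in microtiter cultures would not settle the matter either.

Base the ranking on a detergent gel for now.

1. At every time point, pellet the cells and save supernatant before the robot treats it. Do not acidify, filter or ultracentrifuge this portion.
2. Heat it in SDS sample buffer to dissolve membranes, and load several dilutions on a 10–20% Tricine gel. Give each gel a purified fusion dilution series and a pre-induction lane to expose overlapping host bands.
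3. Stain with Coomassie. Integrate the intact band, leaving out fragments and any lanes beyond the standards' linear range.
4. Divide band micrograms by microliters of original supernatant loaded to obtain g/L. Multiply by each broth's liquid volume fraction for a broth titer.
5. Put the same early, middle and late samples through LC-MS. Switch over only if the methods agree within replicate error throughout. Where a band is clear but the peak is tiny, report the gel, verifying uncertain bands by immunoblot or mass spectrometry.
6. Recheck whenever medium, scale or depletion changes, and test any new extraction likewise. Even urea may leave vesicles closed.

To explore a mismatch, blot supernatant for OmpA against an undepleted control and estimate lysis from extracellular DNA. High OmpA with little lysis suggests vesicles, which electron microscopy can confirm.

Densitometry is less precise, so avoid ranking close calls, and it may count product you cannot purify. The evidence covers only one fusion and host, which makes step 5 your own test.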